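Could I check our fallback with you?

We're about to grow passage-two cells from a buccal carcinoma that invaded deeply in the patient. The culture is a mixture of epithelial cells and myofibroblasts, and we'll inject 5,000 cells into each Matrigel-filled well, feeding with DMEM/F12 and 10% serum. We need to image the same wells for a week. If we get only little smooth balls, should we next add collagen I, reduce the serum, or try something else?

Many people would wonder whether the tumour was ever invasive, but its behaviour in the patient settles that.

Think instead about who else will respond to your fix. In a mixed culture, a change meant for one population reaches both, and fibres laid down for one to crawl along may be seized and contracted by the other.

Collagen would be meant for the carcinoma cells, but your myofibroblasts would pull on it, probably using integrins. Expect a real risk of losing the gel after about five days. The first images might look encouraging, and then the structures would draw inward, appearing to regress just when you need your final measurements. Simply cutting serum has a different drawback, since DMEM with 2.5% serum doesn't sustain these fibroblasts.

If the balls stay smooth, keep the Matrigel pure, at 4 mg/mL, and replace the feed. Grow a flask of the fibroblasts, ideally around passage four, to 80–90% confluence in your present medium. Collect that medium, centrifuge it and filter at 0.22 µm. Combine it 1:1 with complete Endothelial Cell Growth Medium 2, which provides EGF, FGF2, IGF1 and VEGF. Keep the cells in one central spot, and renew the mixture every two or three days, which is a sensible though untested interval.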